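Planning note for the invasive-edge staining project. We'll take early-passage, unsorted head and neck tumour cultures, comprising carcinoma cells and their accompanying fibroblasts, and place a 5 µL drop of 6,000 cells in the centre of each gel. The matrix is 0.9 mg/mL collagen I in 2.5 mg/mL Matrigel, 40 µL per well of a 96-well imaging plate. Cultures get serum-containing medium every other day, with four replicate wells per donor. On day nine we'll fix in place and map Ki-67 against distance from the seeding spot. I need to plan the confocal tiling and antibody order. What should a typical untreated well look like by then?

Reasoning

The intended picture is a central tumour patch with strands spreading through a stationary gel. Mapping distance assumes that the matrix on day nine still lies where it did at seeding, so anything that moves it matters.

Starvation is unlikely with 6,000 starting cells and regular feeding. Limited invasion is possible for some donors, but would still leave a measurable edge. The unsorted fibroblasts are a larger concern. They pull strongly on collagen, serum encourages that contraction, and here they start concentrated in one spot. At 0.9 mg/mL the collagen is very soft, and dilute Matrigel adds little resistance. The 40 µL layer, roughly a millimetre thick, is held only by adhesion to the well. That may resist for a while, but nine days allows considerable compaction, and medium changes can help loosen the rim.

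Traction would draw matrix and carcinoma cells inward, potentially tearing the gel or peeling it from the wall. Distance from the original spot would then reflect contraction as well as invasion. Donors with more active fibroblasts could appear less invasive, and a Ki-67 positive rim could simply reflect better nutrient access around a dense mass. Four replicates would share that distortion.

A typical untreated well is therefore more likely to contain a compact, thick clump of tumour cells and fibroblasts in gathered, possibly detached gel than a flat radial invasion front. Some fibroblasts may spread over the exposed bottom. Confidence is moderate, because fibroblast content and anchorage will vary.

Before fixing the tiling or ordering in bulk, follow a few wells per donor by brightfield through day nine, with beads embedded to show gel movement. Provisionally plan a whole-well overview followed by deep stacks wherever the mass lies. Order pan-cytokeratin alongside Ki-67 so that carcinoma proliferation can be separated from that of fibroblasts.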